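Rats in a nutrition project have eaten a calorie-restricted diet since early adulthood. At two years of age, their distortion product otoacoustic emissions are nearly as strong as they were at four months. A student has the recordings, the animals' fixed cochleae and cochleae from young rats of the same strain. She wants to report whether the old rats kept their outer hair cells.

1. Do the recordings establish survival?

No. Aging mice can maintain emissions with half or more of the local outer hair cells missing. Whether these rats do so must be checked in tissue.

2. What should she measure?

She should count outer hair cells per 100 micrometers in labeled whole mounts. Percent survival is 100 × old density / mean young density at the matching place.

3. Where should she count?

She should sample from apex to base, covering every tested place. Loss can begin apically, making low- and mid-frequency emissions especially deceptive.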